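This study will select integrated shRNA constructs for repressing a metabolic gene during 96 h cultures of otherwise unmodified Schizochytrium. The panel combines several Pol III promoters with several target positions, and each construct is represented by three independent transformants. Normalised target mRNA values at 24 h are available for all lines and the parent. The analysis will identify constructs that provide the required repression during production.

Knockdown will be defined as K(t) = 1 − R_shRNA(t)/R_parent(t), with R denoting normalised abundance in age-matched cultures. Early values will be discounted before selection, because repression in this host diminishes with culture age even under stable promoters. Unadjusted values would pass constructs that later fall short.

Projected K(96) will be reported both as K(24) − 0.20 and as K(24)/1.2, with only the latter used for weak constructs. The adjustment reflects the approximate late benefit of supplying RNA-dependent RNA polymerase (RdRP), a silencing amplifier whose absence may explain the decline. Its magnitude is indirectly supported, so all projections will be labelled provisional.

Sensitivity analysis will cover a subjectively chosen loss of 5 to 35 percentage points, with knockdown bounded at zero. Shortlisted constructs, and any whose eligibility changes across that interval, will be assayed at 24, 60 and 96 h in all three transformants. Production-phase measurements will then replace the projections and determine the final ranking.

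Should no construct maintain the required repression, the leading candidates will be compared with and without an introduced RdRP across the entire culture.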